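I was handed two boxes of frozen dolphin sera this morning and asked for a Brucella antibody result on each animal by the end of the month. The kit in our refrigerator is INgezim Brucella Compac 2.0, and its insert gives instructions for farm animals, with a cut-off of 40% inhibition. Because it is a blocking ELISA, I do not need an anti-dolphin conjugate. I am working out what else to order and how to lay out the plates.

A quick run by the insert would label unexposed dolphins as positive, perhaps one in four at 1:5 and a smaller share at 1:10. Concentrated dolphin serum probably blocks some binding nonspecifically, and my plate reader cannot tell that from antibody.

I will therefore start with 5 µL serum in 95 µL diluent, which is 1:20, and leave the cut-off alone. Going to 1:40 for safety would risk losing infected animals.

That setting has limited support, so I need reference sera to check it. My positives must come from culture-confirmed dolphins. For negatives, I need dozens of animals under human care with no wild contact, no compatible illness and earlier negative serology. My own boxes cannot serve, since their status is unknown.

Both panels will go on in duplicate at 1:5, 1:10, 1:20 and 1:40. I will plot inhibition, calculated as 100 × (1 − sample optical density / negative control optical density), and keep the dilution that catches the most positives without flagging any negative. My report will call it provisional and give confidence intervals.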